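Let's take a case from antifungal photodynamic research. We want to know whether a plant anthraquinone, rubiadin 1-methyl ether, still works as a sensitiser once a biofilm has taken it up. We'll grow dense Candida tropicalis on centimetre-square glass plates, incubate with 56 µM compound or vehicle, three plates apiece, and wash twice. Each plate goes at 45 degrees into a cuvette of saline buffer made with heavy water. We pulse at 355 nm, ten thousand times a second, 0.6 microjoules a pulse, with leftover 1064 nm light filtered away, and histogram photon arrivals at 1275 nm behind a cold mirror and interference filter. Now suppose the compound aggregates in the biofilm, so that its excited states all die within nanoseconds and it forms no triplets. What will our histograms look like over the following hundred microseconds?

Singlet oxygen forms when a sensitiser's triplet lives long enough to meet dissolved oxygen and pass on its energy. Its phosphorescence at 1275 nm therefore has a recognisable shape, usually rising over microseconds and then decaying. The lifetime is roughly 60 microseconds in heavy water, and shorter where cells quench it. An excited singlet that dies in nanoseconds has almost no chance of such an encounter, so without triplets our compound makes essentially no singlet oxygen.

We will still count some photons, because filters leak a little scattered light, and glass, cells and compound can emit weakly in the near infrared. Could we mistake these for singlet oxygen? Scatter and fluorescence follow the laser pulse, so they pile up in the earliest bins, broadened by the detector's response. Any slower glow from the glass or the biofilm's own pigments will also appear with vehicle. For the compound to add a tail lasting tens of microseconds, it would need a long-lived excited state, and here it has none.

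Our histograms will therefore show a sharp spike at time zero, largely gone within the first microsecond or few, followed by an essentially flat, noisy floor of dark counts out to 100 microseconds. The spike may differ in height between treated and vehicle plates, but beyond it the two sets will look alike, with no delayed rise and slow decay attributable to the compound.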